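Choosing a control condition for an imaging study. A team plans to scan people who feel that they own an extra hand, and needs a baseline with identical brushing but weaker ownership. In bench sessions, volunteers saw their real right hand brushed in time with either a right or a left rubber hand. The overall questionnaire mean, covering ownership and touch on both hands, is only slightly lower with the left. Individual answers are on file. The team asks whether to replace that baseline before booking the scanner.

Retest the baseline using only the ownership items before replacing it. A wrong-sided hand beside a visible real hand can lose ownership while still seeming to share the touch. The overall mean mixes a rating that should fall with one that may barely move, so a useful baseline can look ineffective.

Select items by content, favouring side-neutral statements such as "The rubber hand was mine." Calculate each volunteer's matching minus wrong-sided ownership score, test those differences against zero with a t-test, and inspect the confidence interval. Repeat separately for touch.

If ownership clearly falls, keep the left hand as a candidate, however high its touch ratings. Size the next study from the ownership effect, allowing for physiological effects being smaller. If the interval is wide, collect more bench data. If it excludes a useful drop, change the baseline.

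Do not yet describe the conditions as matched for felt touch. Evidence on that point is sparse, so confirm it in fresh sessions with an equivalence test whose margin is set in advance.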